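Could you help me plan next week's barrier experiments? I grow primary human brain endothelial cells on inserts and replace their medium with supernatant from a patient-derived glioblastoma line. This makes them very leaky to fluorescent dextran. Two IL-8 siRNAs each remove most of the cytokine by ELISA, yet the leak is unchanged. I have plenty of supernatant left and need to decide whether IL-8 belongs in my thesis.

First find out how far you can dilute the control supernatant before the leak weakens. At full strength, the remaining IL-8, together with factors such as VEGF, may already open the barrier as far as it will go.

Treat inserts with undiluted, 1:5, 1:20, 1:50 and 1:100 supernatant, alongside serum-free medium alone. Read passage of 40 kDa FITC-dextran, at 1 mg/mL, after about an hour of treatment. Keep diluting if the curve stays flat.

Select the point where leakage has just left its plateau but remains well above background. Around 1:20 is a reasonable first guess, although it rests on a single cell pairing and your own curve should decide.

Hold that dilution constant across independent replicates, preparing control and both knockdown supernatants identically in warm serum-free medium. Include a neutralising antibody arm and a rescue arm with IL-8 topped up to the diluted control level.

Reduced leakage that returns on rescue would show that IL-8 contributes at that dose. Put the unchanged full-strength result beside it in your thesis.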